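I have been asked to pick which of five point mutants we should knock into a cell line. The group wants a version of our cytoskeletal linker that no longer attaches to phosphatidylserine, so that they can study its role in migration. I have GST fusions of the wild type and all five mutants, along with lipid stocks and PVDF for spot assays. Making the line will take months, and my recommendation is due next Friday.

I should put each dried strip directly into fresh blocking buffer that already holds its protein. My choice rests on a missing spot, and blocking beforehand can remove a spot even when the protein binds. I could end up recommending a mutant that still works. The likely, though unproven, cause is blocker covering the head groups, whereas a protein present from the outset can compete for them.

First, I will spot 1 µL of phosphatidylserine at tenfold steps from 10 down to 0.01 mg/mL, using 65:35:8 chloroform:methanol:water. Each strip also needs a solvent spot and a nonbinding lipid. They will dry for an hour.

Meanwhile, I will make up 3% BSA in PBST (PBS plus 0.1% Tween 20) and add each fusion to its own portion at 2 µg/mL. GST alone and a known binding pair will be my controls. Only then do the strips go in, to rock for 1.5 hours at room temperature.

Next come four PBST washes of 10 minutes, an hour in anti-GST, four more washes, an hour in HRP secondary, and four final washes. Both antibodies will be in blocking buffer at room temperature. I will record chemiluminescence from every strip in one exposure without saturating the wild type.

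If the wild type is weak, blank mutants tell me little. I would then increase the lipid concentration, since adding protein risks false spots and waiting longer is unlikely to help much.

I cannot assume that order matters for our linker, because the supporting evidence covers few proteins. A pre-blocked wild-type strip, given the same 1.5 hours and imaged alongside, will let me check. Before anyone edits cells, I will compare my chosen mutant with the wild type by liposome sedimentation.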